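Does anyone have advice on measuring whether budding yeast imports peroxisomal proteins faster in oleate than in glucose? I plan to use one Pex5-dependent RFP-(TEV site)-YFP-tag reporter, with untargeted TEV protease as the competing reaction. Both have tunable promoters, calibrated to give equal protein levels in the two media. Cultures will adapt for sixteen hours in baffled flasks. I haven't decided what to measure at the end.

Best answer: A change of carbon source normally raises fears about promoter strength, which your calibration covers. Think instead about whether the competing enzyme stays on its own side of the barrier. Gates that admit fully folded proteins can also admit whatever is clinging to them, and the total amount of reaction then stops reflecting how long cargo lingered outside.

TEV probably slips into peroxisomes while gripping your reporter, so import needn't put an end to cleavage. A lysate measurement would shrink any difference between media and could suggest that oleate does nothing. Even a gap of about tenfold in import before cutting can vanish on a blot.

Measure the distribution of RFP by confocal microscopy, since molecules clipped before import leave their RFP in the cytosol and those clipped afterwards leave it in puncta. Try zero protease and a roughly hundredfold series, then use one level that gives measurable signal in both locations in both media. With YFP marking peroxisomes, find B, the peroxisome-to-cytosol ratio of mean RFP brightness above background. Oleate expands the peroxisomal compartment, so estimate its share of cell volume, v, separately for each medium. Then compare f = Bv/(Bv + 1 − v), the approximate fraction that got in before being cut.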